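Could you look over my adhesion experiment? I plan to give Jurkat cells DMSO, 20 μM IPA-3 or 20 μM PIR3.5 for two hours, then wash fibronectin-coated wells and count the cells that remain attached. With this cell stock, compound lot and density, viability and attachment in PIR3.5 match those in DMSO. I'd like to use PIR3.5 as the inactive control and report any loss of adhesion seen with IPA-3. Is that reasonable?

Yes, use it as you propose.

PIR3.5 becomes misleading when it harms the cells itself. The known severe case is HL-60 in suspension, where 20 μM for 48 hours kills about 90% of the cells and IPA-3 kills about 30%. Death like that cannot be subtracted as background or taken as evidence that IPA-3 acts off-target.

In your stock, with your lot and density, the analog matches vehicle for both survival and attachment. That is exactly the condition for relying on it. It also fits its usual behavior, since two hours at 20 μM hardly affects fibronectin adhesion in leukemia lines where its toxicity is mild.

Divide one culture among your three treatments, with equal DMSO in each. Load the same number of cells per well, wash all wells alike, and express attached cells as a fraction of the input. Show the three groups together. If only IPA-3 lowers attachment, report an effect that its inactive analog does not share, which supports a role for PAK without proving one. Go ahead with the experiment unchanged.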